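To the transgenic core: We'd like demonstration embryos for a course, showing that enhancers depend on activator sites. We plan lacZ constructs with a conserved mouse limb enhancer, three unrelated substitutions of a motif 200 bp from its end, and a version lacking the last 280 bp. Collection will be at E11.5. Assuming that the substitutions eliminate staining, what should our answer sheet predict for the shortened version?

Accidentally creating a repressor site is the familiar objection, but three unrelated replacements make that unlikely. The difficulty lies in treating a change within a structure as equivalent to removing a section of it. A misfitting piece may put the entire structure out of action, whereas the remainder may function once that section has gone. Removal can also cancel itself out by taking both a positive and a negative influence.

Your substitutions might leave a faulty protein complex on the enhancer, while the short version sheds the motif and everything beside it. It could show correctly placed staining even with all three mutants blank. That combination can occur in a conserved limb enhancer, although its frequency is unknown and the structural explanation is inferred. An answer sheet predicting no staining could be wrong, and could teach a requirement that doesn't exist.

Please leave the answer open until we have run the truncation beside the full enhancer, ideally with a second cut of about 240 bp. If truncations and substitutions all reduce staining, you can say that activating input is supported.

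If the short versions stain, send us 50–80-bp inversions around the motif, with and without a substitution, using two sets of breakpoints. Expression from both mutant and unmutated inversions would support local disruption. Before telling students that the motif supplies no activation, especially if inversion doesn't rescue, also send mutations of neighbouring sites, alone and combined with the substitution. Increased or restored staining would suggest a repressor next door.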